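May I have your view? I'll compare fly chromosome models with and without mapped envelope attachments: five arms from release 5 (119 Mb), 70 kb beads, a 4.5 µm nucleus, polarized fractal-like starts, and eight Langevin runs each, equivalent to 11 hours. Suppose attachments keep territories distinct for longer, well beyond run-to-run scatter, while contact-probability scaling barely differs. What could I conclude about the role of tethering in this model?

The two sets differ only in attachment, and the separation is well beyond run-to-run scatter, so tethering accounts for the longer-lived territories. I do pause at 119 Mb, which leaves out roughly 50 Mb of heterochromatin. Including it would add about 40% more polymer and could alter crowding and absolute mixing times. But it is missing equally from both sets, so it cannot be what separates them. Much of it would also sit around the clustered centromeres at one pole, leaving the anchors along the arms in place. For a conclusion about this model, the omission does not change the answer.

Similar contact scaling fits too. That curve averages contacts within arms by genomic separation, whereas territory distinctness reflects how much different arms interpenetrate. Anchors can slow that large-scale mixing while barely changing average internal folding.

You can conclude that, in this model, mapped envelope attachments are sufficient to prolong existing chromosome territories over the simulated 11 hours, with little effect on contact-probability scaling.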